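A neuroscientist would expect successful stimulation to show up as c-fos staining. In mouse appetite neurons, however, an engineered Gs-coupled receptor can promote feeding with no detectable rise in c-fos. The reason is unknown, but another marker, phosphorylated CREB, reveals the response.

A yeast biologist would expect a phosphate transporter to restore growth to cells lacking one. Weak transporters can fail on phosphate alone, probably because growth demands a full supply. In both fields, the signal takes more than the activity itself.

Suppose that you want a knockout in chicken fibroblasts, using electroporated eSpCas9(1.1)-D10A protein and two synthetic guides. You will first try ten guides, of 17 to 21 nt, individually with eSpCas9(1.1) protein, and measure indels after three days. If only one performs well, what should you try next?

Ask whether the nine were failed on a requirement that the application lacks.

| Activity wanted | Signal demanded | Possible loss |
|---|---|---|
| Gs signalling | c-fos induction | A working receptor |
| Phosphate uptake | Growth | A weak transporter |
| HNH nicking | Cutting by HNH and RuvC | A useful guide |

Ordering replacements could mean discarding guides that already suffice. In plasmid-transfected human cells, poor nuclease guides, including long and short ones, can work well in matching D10A pairs. Freedom from RuvC or support from the partner may explain it. Whether this extends to protein delivery in chicken cells needs testing.

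Unlike the neuron case, a different marker won't help, because the enzyme must change. Single nicks give little knockout, so you also need pairs. Electroporate the nickase with all opposite-strand, PAM-out pairs up to about 100 bp apart, especially those containing the strong guide, since two inactive guides may not work together. Run three independent replicates, sequence across both sites, and choose on pair performance.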